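Dear colleague,

Cross-linking the bacterial protein ParB is meant to catch it closed, the shape it adopts when clamping onto DNA. You might expect this to measure loading. Yet normal Bacillus cells give almost no signal despite plenty of ParB on the chromosome, probably because the clamp springs open again so soon.

Yeast researchers meet something similar when they look for an acetyl tag on histones newly laid down at a repaired break. Histones arrive, but the tag fails to build up, probably because enzymes strip it away. Both methods count the occupants of a temporary state, and that number depends on how long each stays.

Now to your plan.

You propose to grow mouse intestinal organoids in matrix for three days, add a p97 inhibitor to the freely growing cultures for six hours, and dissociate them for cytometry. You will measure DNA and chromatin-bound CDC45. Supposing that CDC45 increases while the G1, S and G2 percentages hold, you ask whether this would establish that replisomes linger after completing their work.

Those percentages also count temporary occupants. If fewer enter a state but each stays proportionately longer, the count is preserved. S phase is your closed clamp or tagged histone, and completing replication is your reopening or stripping. In those examples, fast exit probably hides activity, while in yours slow entry and exit could hide inactivity. You would then mistake CDC45 at unfinished forks for CDC45 left behind afterwards. Blocking removal, which helps in yeast, won't help if removal has already stopped.

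In human lines, six hours without p97 activity appears to freeze every phase, leaving the profile looking ordinary. Organoids may differ, so check yours. Try 10 µM EdU for 30 minutes before the drug, take a baseline, and wash the matrix thoroughly. Collect treated and vehicle wells at three hours, six hours and when controls finish replicating. If labelled cells gain DNA in vehicle but lag in the inhibitor, withhold the claim that those replisomes had finished.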